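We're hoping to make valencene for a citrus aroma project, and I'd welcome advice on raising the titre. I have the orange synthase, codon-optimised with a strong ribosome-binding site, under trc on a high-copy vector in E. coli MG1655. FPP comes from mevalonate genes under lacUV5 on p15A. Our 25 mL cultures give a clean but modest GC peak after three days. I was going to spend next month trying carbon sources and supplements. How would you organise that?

Spend the first part of that month on the synthase promoter. Your construct can still make too little enzyme, however well its translation is designed. In that case, richer feeding does little for the slow step, and the waiting FPP holds back mevalonate kinase.

Clone the valencene synthase on its own behind T7 in a compatible ColE1-type vector. Transform it into MG1655(DE3), which supplies the necessary polymerase, along with your unchanged p15A plasmid. Make a matching MG1655(DE3) strain with your present construct. Induce both over a range of IPTG concentrations and follow them for three days, expressing total product in the overlay per litre of broth. Measure soluble enzyme and cellular FPP if you can.

Keep your expectations modest. This change can triple output from bacterial synthases, but a plant enzyme may improve by only around 20%, and there is too little evidence to predict yours. Persistently high FPP would suggest poor folding or sluggish catalysis. Low FPP without extra valencene would suggest inadequate supply or expression burden. Then take the better strain into your supplement screen.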